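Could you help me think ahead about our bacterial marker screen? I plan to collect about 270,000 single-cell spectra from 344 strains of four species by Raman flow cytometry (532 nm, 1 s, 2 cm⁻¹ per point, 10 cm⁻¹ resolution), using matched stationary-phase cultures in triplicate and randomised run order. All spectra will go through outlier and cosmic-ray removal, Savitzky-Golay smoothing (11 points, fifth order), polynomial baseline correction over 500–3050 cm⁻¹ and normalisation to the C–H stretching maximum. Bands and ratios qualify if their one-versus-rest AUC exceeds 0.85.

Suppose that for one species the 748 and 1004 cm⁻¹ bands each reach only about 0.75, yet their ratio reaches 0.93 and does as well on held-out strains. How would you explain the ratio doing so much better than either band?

My first thought is that each normalised band is already a ratio, with the C–H maximum as its denominator. That maximum varies with lipid, carbohydrate and storage polymer content, so it can push both bands up or down together from cell to cell. Dividing 748 by 1004 cancels this shared variation.

Could the smoothing have manufactured the marker instead? Eleven points span about 20 cm⁻¹, twice the resolution, so the narrow 1004 band could lose some height. But a fifth-order fit preserves peaks well, and I would expect a loss of roughly a few percent, with only slight side lobes. The same linear filter acts on every spectrum, and a constant change in either height leaves the AUC untouched. To explain 0.93, the distortion would have to differ between species by more than the cell-to-cell scatter in the ratio, which is implausible here. Matched cultures, randomised order and success on held-out strains also make run drift or a lucky pick among many ratios unlikely.

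Is the gain numerically reasonable? Assuming roughly normal distributions, an AUC of 0.75 means a separation of about 0.95 standard deviations, while 0.93 needs about 2.1. Two equally variable bands shifting in opposite directions would reach about 0.83 with independent noise. A within-class correlation of roughly 0.6 takes that to 0.93, and a shared denominator could easily supply it.

So I would read this as a real marker whose ratio cancels common variation while retaining the species difference. At 532 nm, 748 cm⁻¹ is mainly resonance-enhanced cytochrome haem and 1004 cm⁻¹ is mainly protein phenylalanine, so the species most likely differs in cytochrome signal per unit protein under these culture conditions. Plotting one band against the other should show elongated clouds that overlap along each axis but lie along different slopes.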